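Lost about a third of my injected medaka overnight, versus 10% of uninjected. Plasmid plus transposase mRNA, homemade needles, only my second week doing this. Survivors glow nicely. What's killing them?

Most likely it's injection damage, from a tip that's too wide or too much volume. Losing a third in your second week is quite ordinary, and with 10% dying anyway, the injections are only costing you about a quarter. The glowing survivors show that your delivery works.

I'd work on the needle first. Medaka chorions are tough, so you want a fine, sharp tip on a fairly short, stiff taper. Hold the eggs in agarose grooves, enter the cell shallowly at the one-cell stage and withdraw along the same line. Keep the bolus to roughly a quarter to a third of the cell's diameter, using a little phenol red to see it. Change needles if cytoplasm leaks out, and don't break a clogged tip ever wider. Spinning the mix for five minutes before loading prevents most clogs.

The next suspect is too much DNA, especially if the survivors are very bright or malformed. About 10 ng/µL plasmid with 25 to 50 ng/µL transposase mRNA is a reasonable starting point, and halving the DNA is worth trying. After that comes a dirty prep, since endotoxin, ethanol and salt are all harmful. Repurify the plasmid or use an endotoxin-free kit if a lower dose doesn't help enough.

To tell these apart, split one morning's eggs into uninjected, buffer only, your usual mix and half-strength mix, with about 30 in each and similar needles. Check them after two hours and again the next morning. Early leaking or collapse, with similar losses in the buffer group, means technique. Normal cleavage followed by arrest or deformity, mainly in the DNA groups, means dose or purity.

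Discard unfertilised eggs before injecting, remove dead ones promptly, and keep the rest uncrowded in clean medium at 26 to 28 °C. If the survivors develop normally, raise them and just inject a few extra while your technique settles.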